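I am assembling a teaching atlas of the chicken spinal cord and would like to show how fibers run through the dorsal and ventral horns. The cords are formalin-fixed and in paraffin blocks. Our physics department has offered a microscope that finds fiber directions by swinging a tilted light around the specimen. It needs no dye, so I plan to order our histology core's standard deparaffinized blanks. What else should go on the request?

Change the order to read, "Cut at 5 µm, dry below the wax melting point, and return in paraffin without solvents, stain or mountant." The horns are gray matter. Deparaffinized blanks can give respectable white matter maps while the horns yield mostly noise, and adding a stain recovers only some directions. Wax probably strengthens the optical contrast around fine fibers.

Clean the free glass and illuminate at around 45°, taking pictures every 15° for one revolution. Waxed tissue is bright, so choose your single exposure on it. Correct each picture by dividing by a blurred, normalized diffuser picture at that angle. At each pixel, nearly opposite peaks φ₁ and φ₂ give the in-plane direction (φ₁ + φ₂)/2, modulo 180°.

This advice rests on sparse observations in brain, so verify it in your cord. The horns should show distinct peak pairs and coherent patterns shared by consecutive sections. Only then should you send the slides back for staining and rescan them for atlas landmarks.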